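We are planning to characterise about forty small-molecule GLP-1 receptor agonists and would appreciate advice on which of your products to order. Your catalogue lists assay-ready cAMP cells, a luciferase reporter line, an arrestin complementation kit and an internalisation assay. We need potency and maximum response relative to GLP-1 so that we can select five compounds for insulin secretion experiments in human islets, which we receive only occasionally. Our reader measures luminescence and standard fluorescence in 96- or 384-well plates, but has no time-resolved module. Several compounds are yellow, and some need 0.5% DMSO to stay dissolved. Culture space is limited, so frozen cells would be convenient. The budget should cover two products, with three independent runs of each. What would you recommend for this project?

I'd recommend the assay-ready cAMP cells, provided you confirm before ordering that their detection works without time-resolved fluorescence. They save culture space and measure the pathway most relevant to insulin secretion. Otherwise, choose the luciferase line and freeze a bank, bearing in mind that amplification can make partial agonists look full.

Add the arrestin kit, checking for a luminescent readout, so your five compounds can span different signalling profiles. Internalisation can wait. Both products need the human receptor, as many small molecules are inactive at rodent versions.

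Run ten-point duplicate curves in 384-well plates, with GLP-1 on every plate and 0.5% DMSO throughout. Allow about nine plates per product, plus a pilot for DMSO tolerance. Yellow compounds can absorb emitted light, so check them against a fixed assay signal.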